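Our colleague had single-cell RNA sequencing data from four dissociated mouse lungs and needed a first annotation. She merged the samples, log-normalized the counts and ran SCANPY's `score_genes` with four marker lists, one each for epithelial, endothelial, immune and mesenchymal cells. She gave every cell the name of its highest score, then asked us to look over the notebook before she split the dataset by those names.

Her approach is suitable. Picking the highest score becomes unreliable when the candidates are closely related states. `score_genes` draws controls from expression bins, and the top bin is so wide that abundant markers get poorly matched controls. Each list acquires its own offset, which can outweigh a subtle biological difference and sweep several states into one label.

Her four categories, however, are distinct lineages. An endothelial cell expresses a set of genes that is largely silent in an immune cell, so the correct list normally leads by far more than any offset. The close contest that would let an offset decide the label is missing, and she has no need to rescore.

She should finish with the ordinary check, plotting the four scores across unsupervised clusters to see that each list leads where expected, and then split the dataset as planned. If she later divides one lineage into similar states, that job will call for Adjusted Neighborhood Scoring, which matches controls to each marker's mean expression.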